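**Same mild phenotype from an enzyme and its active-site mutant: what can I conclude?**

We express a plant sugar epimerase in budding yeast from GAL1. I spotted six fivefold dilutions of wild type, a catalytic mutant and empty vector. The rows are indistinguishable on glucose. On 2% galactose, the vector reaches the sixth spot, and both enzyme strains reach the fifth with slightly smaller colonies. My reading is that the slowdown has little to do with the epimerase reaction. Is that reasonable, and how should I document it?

**Best answer:** Yes, that is reasonable. Equal inhibition on galactose is deceptive when an enzyme is extremely potent. In that case, the little that escapes glucose repression can already harm cells, and full induction can let a barely active mutant abolish growth. Both galactose rows are then blank, and any difference has to be sought at low expression.

The deciding fact here is that your fully induced wild type costs only one dilution step. It is a weak inhibitor, and the plate has room to show either better or worse growth. If the reaction caused that small defect, removing most of the activity should relieve it. You can therefore use the ordinary analysis.

1. Pick several fresh, independent transformants of each construct and grow them in selective glucose medium.
2. Adjust each culture to an OD600 of 1.0 and prepare fivefold dilutions.
3. Spot 4 µL onto selective glucose and galactose plates, with all three constructs on each plate.
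4. Incubate at 30°C for three to five days, and photograph the rows you will compare at the same time.
5. Check that the glucose rows still agree, and present that plate as your control.
6. Score galactose against the vector. A shift of k spots corresponds to about 5^k-fold, so each of your enzyme strains is down roughly fivefold.
7. Blot for both proteins after a short induction to confirm comparable amounts. If nobody has verified that this substitution impairs the enzyme, measure that in vitro.

If those checks hold, write that overexpression causes a mild growth defect with no detectable dependence on catalysis. The burden of making a foreign protein is one possible explanation, although these plates do not identify the mechanism. Fivefold spots are also coarse, so use liquid growth curves if a small catalytic contribution would matter to you.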